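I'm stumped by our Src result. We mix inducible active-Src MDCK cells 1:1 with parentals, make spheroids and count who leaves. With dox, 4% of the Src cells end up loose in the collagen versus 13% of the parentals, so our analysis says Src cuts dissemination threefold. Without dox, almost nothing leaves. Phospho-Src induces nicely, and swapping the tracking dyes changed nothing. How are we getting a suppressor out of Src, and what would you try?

Src may well be driving dissemination, with the neighbors doing most of the leaving. Your analysis treats the parentals as an unaffected control, but they share junctions, matrix and medium with the Src cells, and when neighbors respond more strongly, that comparison reverses the apparent effect. Your baseline is the mixture without dox, where almost nothing leaves. Induction raises escape to about 8.5% overall if the mix is still 1:1, and both populations go up. As for why the parentals leave more:

- My best bet is that Src cells help parentals out by secreting factors, opening tracks in the collagen or weakening spheroid cohesion.
- The populations may be sorting, with Src cells inside and parentals at the surface. Confocal sections before escape begins will show this.
- You may be undercounting Src cells that invade as attached strands, or that die or are extruded apically. Score strands too, stain for cleaved caspase-3 and check that the ratio is still 1:1 at the end.

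Next I'd run pure parental, pure Src and mixed spheroids, each with and without dox, and report overall escape, then escape per genotype, each against its own uninduced control. Use differences, since ratios are unstable with a baseline near zero. Pure parentals also test for an effect of dox itself. Image the mixtures every 15 to 20 minutes for 24 to 48 hours to see who moves first.

If parentals leave only from mixtures, give pure parental spheroids conditioned medium from induced Src cells. Escape would point to a soluble factor. If nothing happens, look for tracks by confocal reflection and try 10 to 25 µM GM6001 on the mixtures to test for metalloprotease dependence.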